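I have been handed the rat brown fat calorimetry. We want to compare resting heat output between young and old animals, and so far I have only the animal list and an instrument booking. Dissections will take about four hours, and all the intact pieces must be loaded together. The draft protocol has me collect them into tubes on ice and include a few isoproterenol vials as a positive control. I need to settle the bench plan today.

Mouse brown fat can lose about half its basal heat after hours on ice, even in preservation buffer and after rewarming, yet still reach normal stimulated output. My positive control could therefore pass with the baseline badly depressed. I will instead hold the pieces at 37 °C in high-glucose DMEM with stabilized glutamine, HEPES and 1% albumin, for six hours at most. The evidence is limited and comes from mice, so I will first run held and fresh rat pieces together, checking their ratio of basal heat per gram and its confidence interval.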